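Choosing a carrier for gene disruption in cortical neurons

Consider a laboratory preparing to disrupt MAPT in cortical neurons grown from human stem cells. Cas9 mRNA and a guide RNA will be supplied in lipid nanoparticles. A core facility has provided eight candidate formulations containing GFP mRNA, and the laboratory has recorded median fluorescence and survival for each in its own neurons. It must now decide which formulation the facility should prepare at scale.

The particles tested contained a different cargo from the one the project will use. Fluorescence requires only a short mRNA to be delivered and translated. Editing requires a far longer mRNA and a small guide to act within one cell. Formulations need not perform these tasks in the same order of merit, and even a severalfold advantage in brightness can accompany substantially poorer editing. Correcting for saturation is no remedy, since a plateau can narrow a lead but cannot invert it.

The governing rule is therefore to measure editing before eliminating any candidate for dimness.

First, assemble a chemically varied panel in small quantities, including, for example, MC3 supplemented with a cationic cholesterol derivative. Let the reporter data serve only as evidence of delivery and a warning of toxicity.

Second, package equal masses of Cas9 mRNA and one chemically modified guide in each formulation. Treat at least three wells per condition, beginning with 125 ng total RNA per 20,000 cells in 100 µL and including a lower dose to separate candidates that saturate.

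Third, sequence the locus after about two weeks, because neuronal indels can accumulate throughout that period. At matched dose and time, calculate:

Relative editing = mean indel fraction with A ÷ mean indel fraction with B.

Fourth, weigh this ratio alongside viability, and verify the leader using an independent particle preparation and differentiation before scaling up. Where differences fall within batch variation, prefer the gentler or cheaper option.

Any later cargo change requires another comparison. An added siRNA, for instance, should be judged against both a nontargeting siRNA and Cas9 with guide alone, holding total RNA constant.

Evidence for rank reversal is narrow, and its frequency and mechanism are unknown. Dimness is not itself a virtue. The comparison can be omitted when the candidates have already been ranked with equivalent editing cargo in the same cell type.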